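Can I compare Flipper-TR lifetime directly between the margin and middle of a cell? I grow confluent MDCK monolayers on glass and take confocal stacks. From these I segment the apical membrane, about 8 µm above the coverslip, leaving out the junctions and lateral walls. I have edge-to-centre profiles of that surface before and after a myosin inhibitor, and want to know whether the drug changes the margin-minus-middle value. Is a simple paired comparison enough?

Yes, it is. The case that needs more work is a profile along the underside of a cell on a rigid support. Membrane adhering there reads approximately 0.25 ns less than free membrane, so the upturned perimeter produces an elevated ring of 1–2 µm even when actin is arrested. People then need to fit beyond the ring or subtract an arrested-cell baseline.

You are sampling the apical surface, 8 µm up. Neither your margin nor your middle touches the glass, so your profile never crosses from free to substrate-bound membrane. You have no reason to trim it or subtract that baseline.

Define the two regions by the same rule in every cell, and use one fitting model and minimum photon count. Take margin minus middle before and after treatment, then calculate the change for each cell. Compare that change with vehicle-treated monolayers, treating independent cultures as your replicates. Show the absolute lifetimes too, since a uniform shift cancels in the subtraction. Report the result in nanoseconds unless you have calibrated tension for your MDCK cells.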